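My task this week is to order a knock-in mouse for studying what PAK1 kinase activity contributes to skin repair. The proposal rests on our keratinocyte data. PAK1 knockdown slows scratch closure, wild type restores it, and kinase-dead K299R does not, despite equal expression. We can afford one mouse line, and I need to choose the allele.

If K299R also disturbs PAK1's scaffolding, the mouse would inherit that defect and we would blame catalysis. Equal expression cannot exclude this.

Before ordering, I will block activation from the regulatory domain by substituting one Rac/Cdc42-contacting residue, and also delete the kinase domain. I will compare rescue at matched levels and assay activity, since regulatory substitutions can leave PAK1 active. Any verified inactive rescuer would argue that closure does not need catalysis, making K299R a misleading allele. If all fail, the mouse is better justified, although the requirement remains unproven.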